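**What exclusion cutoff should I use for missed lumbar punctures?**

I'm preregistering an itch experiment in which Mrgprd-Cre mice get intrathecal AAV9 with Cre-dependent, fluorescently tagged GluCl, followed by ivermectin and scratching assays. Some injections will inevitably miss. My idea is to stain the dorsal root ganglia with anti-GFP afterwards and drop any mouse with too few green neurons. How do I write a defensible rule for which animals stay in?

**Best answer:** That rule could discard successfully injected mice, because GluCl fusions may be too sparse per neuron for antibodies to identify dependably. Base exclusions on amplified in situ hybridisation for the tag's transcript instead.

Run a negative-control probe alongside, and define positive neurons as more than two standard deviations above its mean signal. Determine the positive fraction from 300 or so neurons per mouse, blind to scratching. Measure the same fraction in virus-injected Cre-negative animals, since uninjected ones cannot show leak, and preregister that retained Cre-positive mice must clearly exceed that level.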